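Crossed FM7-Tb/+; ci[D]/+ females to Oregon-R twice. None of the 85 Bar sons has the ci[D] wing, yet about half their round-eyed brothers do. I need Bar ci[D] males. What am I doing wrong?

Your technique is probably fine. The Tubby balancer FM7-A, which yours almost certainly is, is an X;4 translocation, with the essential X tip carried on an unmarked fourth chromosome. Your Bar sons survive only if they inherit that fourth from their mother. Since ci[D] is on her other fourth, Bar ci[D] sons die, while round-eyed sons have a complete X and survive with either. Zero out of 85 isn't chance, so don't repeat this cross.

There are two simple ways to get your males:

1. Preferably, switch to an ordinary FM7a or FM7c. Cross balancer-bearing virgins to ci[D] males, and about half the Bar sons should show the wing.
2. If you need Tubby, cross virgins from the FM7-Tb stock to ci[D] males. Sons can then get the rescuing fourth from their mother and ci[D] from their father. Those males will normally pass on one or the other, so their ci[D] daughters will lack the rescuing piece unless their mother supplies it. Such daughters may be scarce, so run a pilot cross if you need many.

If the males must eventually do without that fourth, supply the X tip with the free duplication Dp(1;f)1187.

To check, count your existing vials. I'd expect Bar sons to be at most about half as numerous as round-eyed sons, with ci[D] present among Bar daughters, whose Oregon-R X covers the missing piece. Recovering the males from the second cross would also rule out a simple lethal interaction between ci[D] and the balancer.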